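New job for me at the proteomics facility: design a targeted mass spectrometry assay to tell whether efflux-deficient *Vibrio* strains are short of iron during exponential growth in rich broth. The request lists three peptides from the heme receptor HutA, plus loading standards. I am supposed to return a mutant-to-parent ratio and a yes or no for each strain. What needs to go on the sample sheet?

HutA abundance reflects whatever drives its gene, and Fur is only one input. In *V. cholerae* with all six RND pumps gone, *hutA* expression rises in rich medium through CpxR, with no clear change in *irgA*, *tonB1* or *vibF*. A mass spectrometer could faithfully pass that signal on to me. Three peptides would improve my precision, but they still represent one gene.

So I need peptides from IrgA, TonB1 and VibF, or their counterparts in these strains, and I'll request *cpxP* qPCR to follow Cpx. I also need cells given about 130 µM dipyridyl for an hour, longer if the proteins lag, to show that each marker can respond.

For anything elevated, I want four samples: parent, mutant and each with *cpxR* deleted. An iron-supplemented culture is no substitute. Iron switches Cpx off in the six-pump mutant, so I'd expect less HutA under either interpretation.

I'll flag coordinated increases for iron limitation follow-up and report a solitary increase that needs *cpxR* as Cpx-dependent. The one-protein request goes back today with the expanded list.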